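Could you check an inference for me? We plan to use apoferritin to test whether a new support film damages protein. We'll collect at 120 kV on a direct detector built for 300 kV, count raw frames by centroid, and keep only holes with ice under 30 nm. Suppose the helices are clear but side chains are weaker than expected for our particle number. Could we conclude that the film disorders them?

Thick ice would be most people's first objection, but your 30 nm limit deals with that.

I would look at the step where a cloud of signal is replaced by its balance point. Whenever such a cloud trails off in one direction, its balance point moves away from where it began. Many displacements in random directions leave coarse features intact and wash out fine ones.

Your clouds are electron events, and at 120 kV roughly a quarter may cover five or more pixels, depending on the detector. In these, weak outlying charge, probably from backscattering, appears to draw the centroid from the entry point. The helices would survive while the side chains faded, so you could blame the film for detail lost in counting.

For those large events the brightest pixel is clearly a better position than the centroid, and sharing the count evenly over the footprint does better again. Recount the raw frames, leaving smaller events at their sub-pixel centroids and giving 1/N to each pixel of a large N-pixel event. Five pixels is a starting cutoff from one detector model, so reconstruct each size separately, with equal counts and the same particles and alignments, and see where the half-map Fourier shell correlation drops sharply.

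Chromatic aberration may still limit the map, so any verdict on the film also needs a control grid without it. Count both datasets by the same size-dependent rule, and process both from motion correction onward before comparing their side chains.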